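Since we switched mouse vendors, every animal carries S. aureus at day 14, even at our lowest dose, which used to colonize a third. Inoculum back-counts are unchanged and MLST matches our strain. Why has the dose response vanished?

First suspect that the new mice arrive carrying S. aureus. Some vendor colonies do, and SPF status doesn't necessarily exclude it. Residents can share your strain's MLST type, even ST8, because MLST reads only seven conserved genes. They may also keep your strain out, so every mouse can be positive even if inoculation failed.

How often residents match is unclear, so sequence the spa region from several day 14 colonies per mouse alongside your stock. Fourteen colonies catch a 20% minority about 95% of the time. A different type points to another strain. Without baseline cultures, a match needs whole-genome comparison or a validated strain-specific marker. Until then, report the origin as unconfirmed. If they are carriers, order from a barrier that excludes S. aureus.

Alternatively, the new mice have less colonization resistance, so your lowest dose now sits at the top of the curve. Nasal and gut flora differ considerably between vendors, and losing competitors such as resident staphylococci can lower the dose needed. The vendor change may also have changed your substrain, such as C57BL/6J to 6N, so check the paperwork.

The third possibility is spread of your own strain. In more permissive mice, one good shedder can colonize a whole cage by day 14. House each dose separately, change gloves between cages, and work from the lowest dose upward.

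One small experiment separates these. Culture nares and feces from the next shipment straight out of the crate, with enrichment in high-salt broth, and save any isolates. Then keep some sham-dosed mice in their own cage and put others in with low-dose animals. Positives on arrival implicate the vendor. Separately housed shams turning positive suggest missed carriage or handling or room contamination, so type their isolates. Conversion of only the cohoused shams shows spread within cages. If all the shams stay negative and dosed mice carry your strain, the curve has shifted.

Screen every shipment, since one clean batch doesn't clear the next. With clean mice, retitrate with your current lowest dose and three tenfold steps below it, using about six mice per dose across at least two cages. Record CFU at days 3, 7 and 14, since burden may still track dose when everyone is positive. If you need continuity with your earlier data, go back to the original vendor and specify the same barrier room.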